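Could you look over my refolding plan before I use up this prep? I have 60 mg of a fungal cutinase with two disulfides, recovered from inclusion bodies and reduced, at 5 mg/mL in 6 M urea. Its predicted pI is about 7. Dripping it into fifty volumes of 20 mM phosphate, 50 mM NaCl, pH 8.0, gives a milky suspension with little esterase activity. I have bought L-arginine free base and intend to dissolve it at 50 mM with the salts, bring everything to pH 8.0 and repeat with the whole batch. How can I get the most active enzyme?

Change the order in which you make the buffer, and try it on a small scale first. That much arginine base takes your phosphate to roughly pH 10–10.5. The alkalinity may be part of what prevents aggregation, plausibly by increasing charge repulsion and speeding disulfide exchange, so bringing it back to 8.0 could remove the benefit.

1. Set the phosphate and NaCl to pH 8.0 first. Then add 8.71 g/L arginine free base, chill, and record the pH without correcting it.
2. Keep one portion untitrated. Take two others to pH 9 and pH 8 with HCl. This is the comparison that matters most.
3. If you can spare the protein, include arginine-free carbonate buffer matched to the untitrated pH, to see what alkalinity does alone.
4. Drip 0.2 mL of your stock into 10 mL of each cold, stirred buffer, giving about 0.1 mg/mL. Leave them cold overnight.
5. Read turbidity at 340 nm, centrifuge, and measure soluble protein. Look for disulfide-linked oligomers on a non-reducing gel.
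6. Assay every supernatant at the same final pH. Include matching buffer blanks, because alkali itself hydrolyses ester substrates.
7. Scale up whichever condition returns the most total activity. A clear solution can still contain misfolded enzyme.
8. After folding, move an aliquot into your storage buffer and check that it stays soluble and active before exchanging the rest.

Treat glutathione as a separate test, since good early recovery can be followed by precipitation. Use fresh urea and keep the alkaline stage cold and brief to limit carbamylation, deamidation and disulfide damage. Your pI is comfortably far from 10, but skip this approach if the enzyme is known to be alkali-sensitive.

The evidence for the pH effect is thin, and many proteins refold well with arginine near pH 8. Spending 4 mg will show what yours prefers.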